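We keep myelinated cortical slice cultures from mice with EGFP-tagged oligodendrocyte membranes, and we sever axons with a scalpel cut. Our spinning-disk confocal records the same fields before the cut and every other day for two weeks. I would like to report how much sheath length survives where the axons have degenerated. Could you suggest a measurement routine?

Myelin deprived of its axon can thin into dim bridges between bright remnants. A spinning disk is still confocal and may miss them, probably inflating your losses. Record the whole series by two-photon at 920 nm, adjusting detection on already axonless sheaths. Measure along remnants and bridges alike, excluding only receded ends and signal-free gaps longer than about 1.5 µm, then divide by precut length. The supporting evidence is qualitative and comes from living cortex, so test it by imaging cut and uncut regions on both instruments back to back.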